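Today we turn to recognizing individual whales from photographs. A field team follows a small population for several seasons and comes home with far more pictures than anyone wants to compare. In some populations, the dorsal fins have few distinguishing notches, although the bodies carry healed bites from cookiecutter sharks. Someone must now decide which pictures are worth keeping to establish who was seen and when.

These pictures come in sequences. The whale approaches, passes, and draws away, exposing different skin at changing angles. Its fin outline is truest in the middle, when it is broadside. Its healed bites, being dents, may be clearest earlier or later, probably because shading brings out their depth. Apply the traditional broadside rule and you discard those moments.

Instead, ask whether you can read a feature. If so, the frame stays, whatever the angle or distance. Clear views of unmarked whales stay too. Organize by surfacing and animal, then choose the best example of each region, side, and angle.

Next, grade twice. For body marks, add a focus score of one, four, or nine to a contrast score of one, three, or nine. For fins only, also add one, two, or nine for angle and one or eight for visibility. Low is good, and twelve is already poor, so a superb oblique scar picture fails as a fin picture. Keep it anyway.

This advantage has been observed but not measured. Follow familiar scars through your own sequences to learn your limits.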